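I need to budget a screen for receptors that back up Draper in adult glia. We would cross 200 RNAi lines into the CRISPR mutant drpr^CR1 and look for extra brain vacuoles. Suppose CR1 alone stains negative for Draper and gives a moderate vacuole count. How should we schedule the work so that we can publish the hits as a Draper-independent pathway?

Schedule validation of the background first, because your claim requires Draper to be absent. CR1 loses full-length Drpr-I but retains short isoforms despite negative staining. Their activity is unproven, but hits could be acting through them. Swapping in drpr^Δ5 won't resolve this, since its adult heads give bands of matching sizes.

Blot heads beside wild type, and compare vacuoles in CR1 over a deficiency, homozygotes and wild type. Worsening suggests residual activity, but no change cannot exclude it. Budget for deleting the coding region, verifying protein loss and rescoring, then screen in that null.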